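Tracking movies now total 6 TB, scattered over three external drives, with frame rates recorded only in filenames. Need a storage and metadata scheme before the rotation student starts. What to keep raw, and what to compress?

I'll consolidate everything on institutional storage, or a mirrored NAS with about 16 TB usable, plus an independent off-site backup. I'll copy with rclone, verify checksums and shelve the three drives as an offline copy. Nothing gets renamed until a script has captured the original paths and frame rates.

Folders will go by project, date and movie ID, with raw data read-only and analysis kept separately. One CSV under version control will hold a row per movie: ID, original filename, frame rate, µm per pixel, objective, exposure, strain, medium, temperature, operator and checksum. Unknown values stay blank.

Anything behind a paper, thesis or live project keeps its full pixel data, as do calibration movies. These can still be compressed losslessly, as OME-TIFF with zlib, though noisy movies may shrink by half at best. I'll test ten first, confirming identical pixels, preserved timestamps and that the tracker opens them. Lossy MP4 is only for previews and talks, since it can shift centroids. Verified duplicates and failed recordings can go, while tracks, code and tracking settings stay permanently.

If time runs short, the backup and CSV come first. The student gets read-only archive access, a working folder and one rule: every new movie is uploaded and logged that day.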